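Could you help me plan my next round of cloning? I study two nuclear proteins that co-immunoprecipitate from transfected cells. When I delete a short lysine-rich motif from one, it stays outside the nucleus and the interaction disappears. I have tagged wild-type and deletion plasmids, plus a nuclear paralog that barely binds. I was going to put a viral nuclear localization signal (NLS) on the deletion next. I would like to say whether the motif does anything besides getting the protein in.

Spend this round on point mutants of the native motif. A viral NLS could restore the interaction even if your motif helps binding, possibly because one basic patch replaces another. Putting it far away would not exclude that, and nobody knows how often such rescues mislead.

First, check that your motif fits the classical monopartite core of four residues. Import depends mainly on the first, second and fourth, so alter only the third. Change it to alanine in one construct and to something milder in another, ideally the third residue of your paralog's NLS. Give neither an extra signal.

Next, image both, and run the co-IP alongside your existing wild type and deletion. Loss of association in a mutant that is still nuclear points to a role beyond import. Retained association leaves the question open, as the basic residues may have two jobs.

Finally, rewrite each candidate NLS in the paralog to match your motif, one at a time, and check that localization holds. Improved binding would strengthen your case, while no improvement would mean little.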